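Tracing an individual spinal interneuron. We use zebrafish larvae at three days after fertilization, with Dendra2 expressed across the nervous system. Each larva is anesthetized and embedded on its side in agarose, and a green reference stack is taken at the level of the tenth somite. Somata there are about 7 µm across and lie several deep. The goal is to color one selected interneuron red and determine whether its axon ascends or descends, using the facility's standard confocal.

The customary approach is a 405 nm spot, but its cone also reddens overlying and underlying neurons. Use primed conversion with blue and red light, which needs no microscope modification.

1. Choose the NA 1.30 silicone lens and mount the target ideally 20 µm, and preferably under 50 µm, from the glass. This keeps conversion roughly 4–8 µm thick. Lower NA or greater depth spoils selectivity.
2. Meter 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. The ratio near 1:500 limits bleaching by blue.
3. Scan a 4–5 µm circle within the soma at about 2 µs per pixel, since slower scans spread the mark. Keep both lasers on together, because priming lasts only milliseconds.
4. Continue for several seconds to a minute, checking at 559 nm. If the signal is faint, extend the time or repeat after half an hour.
5. Inspect z-stack side views, because the quoted thickness derives from gels and reliability in larvae is unquantified.
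6. Wait 2–4 hours so that the axon fills. Check cell health before any functional work.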